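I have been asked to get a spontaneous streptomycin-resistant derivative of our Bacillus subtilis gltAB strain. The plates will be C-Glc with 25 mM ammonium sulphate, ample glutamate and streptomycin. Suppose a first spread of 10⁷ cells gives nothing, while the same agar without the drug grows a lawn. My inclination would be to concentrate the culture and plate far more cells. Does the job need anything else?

Blank plates with this genotype make me think of ammonium. When a gltAB strain has to find a new way to make glutamate, 25 mM ammonium sulphate yields no suppressors from 10⁷ cells, whereas extra ammonium and urea bring them out. But my agar supplies glutamate, and the lawn would confirm that it feeds the strain. A colony needs only drug resistance, which is rare enough to miss in so small a sample. I'll keep the recipe, pellet several independent cultures, and spread 10⁹ or more cells on each of several plates.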